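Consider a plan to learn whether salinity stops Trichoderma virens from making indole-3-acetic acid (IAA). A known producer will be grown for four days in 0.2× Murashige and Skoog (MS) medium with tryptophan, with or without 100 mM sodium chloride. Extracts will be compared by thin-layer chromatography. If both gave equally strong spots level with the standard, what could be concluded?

The comparison uses one physical property as proof of identity. Whenever a mixture holds related molecules, several may share that property, and the familiar one gets the credit. An infection marker in beer, for example, has exactly the mass of a well-known plant compound but is a different isomer. Here, both spots could be another metabolite, and we would announce salt-tolerant IAA production where neither flask had any detectable IAA.

Nothing about salt tolerance follows until the baseline is established. For reasons still unknown, a proven producer can lack detectable IAA in dilute MS despite plentiful tryptophan. Add a potato dextrose broth culture, and run every condition with and without 10 mM tryptophan. After van Urk–Salkowski spraying, probable IAA matches the standard's colour and strengthens with tryptophan, whereas the co-migrating spot differs in colour and weakens. Test each extract on DR5::GUS auxin reporter seedlings. If only broth is positive, the MS cultures cannot show whether salt stops production.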